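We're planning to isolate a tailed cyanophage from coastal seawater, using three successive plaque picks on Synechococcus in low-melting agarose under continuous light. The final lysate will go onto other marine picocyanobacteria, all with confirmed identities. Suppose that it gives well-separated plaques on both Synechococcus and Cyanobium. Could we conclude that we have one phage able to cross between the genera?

Your conclusion assigns two abilities to one individual, while the experiment observes them in a population. Wherever a sample may have more than one member, two specialists can look exactly like one generalist, and repeating the isolation step does not itself show how many members are left.

In your case, one phage might plaque on Synechococcus while a passenger, carried along during propagation, also infects Cyanobium. You would overstate the first phage's reach and overlook the second. I can't say how likely that is with cyanophages, but triple-purified phage stocks can contain two unrelated genomes. Adhering particles and prophages from the propagation host are possible explanations, neither established.

So you could report that the lysate plaques on both genera, with purity unconfirmed. To say more, assemble its sequence reads de novo and account for every well-covered contig, checking for mixed bases too. Look for distinct particle sizes by electron microscopy, measuring entire tails so that contracted sheaths don't create a false second class. Should two types emerge, the longer tape measure gene probably belongs to the longer tail, provided that the ratios agree and the difference clearly exceeds your scatter. Then run genome-specific PCR on plaques from both genera, with uninfected lawns as controls. One genome, one particle type and matching plaques on both hosts would support your claim.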